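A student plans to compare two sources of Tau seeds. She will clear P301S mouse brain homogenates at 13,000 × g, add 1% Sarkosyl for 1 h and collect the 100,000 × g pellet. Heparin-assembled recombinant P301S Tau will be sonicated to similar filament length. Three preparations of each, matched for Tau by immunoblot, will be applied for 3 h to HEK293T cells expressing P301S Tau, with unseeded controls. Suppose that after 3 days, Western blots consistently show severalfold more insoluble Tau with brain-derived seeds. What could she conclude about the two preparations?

The first thing I would ask is whether the insoluble Tau on her blots was made by the cells or is simply leftover inoculum. Brain filaments might persist better than recombinant ones, but to explain the result they would have to supply most of the pellet signal. After a 3 h exposure and washing, cells usually retain only a small part of the dose, while seeded aggregation draws on three days of Tau expression. Carryover is therefore unlikely to account for a severalfold difference, and exposing cells that do not express Tau would measure it directly.

I would also consider whether matching by immunoblot matches the amount of filament. The brain material has been pelleted, whereas an assembly reaction can contain leftover monomer and free heparin, which competes for uptake. Most of the recombinant Tau would need to be unassembled for monomer alone to explain the gap, and P301S Tau normally assembles efficiently with heparin. Pelleting and washing before sonication removes both concerns, and she should match with a phosphorylation-independent antibody. Similar filament lengths already deal with the obvious alternative that one preparation simply has more ends.

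Finally, a Sarkosyl pellet contains other brain components and traces of detergent. Once diluted into medium, the detergent is unlikely to enhance entry severalfold. Associated molecules could contribute, but they are part of the preparation being compared, so they limit the explanation without undermining the observation.

She could reasonably conclude that the brain-derived preparation has greater seeding activity per unit of Tau than the heparin-assembled one in these cells, producing severalfold more insoluble Tau at this dose and time. She could not yet say whether that comes from filament conformation, modifications, cofactors, uptake or intracellular survival. A dilution series would be needed to turn the difference in yield into a numerical ratio of potency.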